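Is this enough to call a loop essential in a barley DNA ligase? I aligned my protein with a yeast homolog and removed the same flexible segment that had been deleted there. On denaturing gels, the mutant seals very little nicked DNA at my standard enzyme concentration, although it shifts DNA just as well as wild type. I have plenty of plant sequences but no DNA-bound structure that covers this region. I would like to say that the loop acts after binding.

You cannot say that yet, because the borrowed endpoints may have removed a hinge residue that positions the nick. A gel shift would miss this, since an enzyme can hold DNA tightly while assembling its active site badly.

Use your plant alignment to inspect both edges of the segment. Conserved residues there are suspects, especially arginine and lysine. Then make three kinds of construct together. Delete just the variable middle, keeping all suspects. Restore one suspect alone to your existing deletion. Finally, change each suspect to alanine in the full-length ligase. If no residue stands out, shorten your deletion from each end separately.

Assay everything beside wild type over about a thousandfold range of enzyme, and compare the amounts needed to seal the same fraction of nicks.

If the middle deletion and the restored version work while the alanine mutant struggles, the hinge explains your gel, and the body is dispensable for sealing this substrate. If a folded protein with both hinges intact still fails, you can say that the body probably contributes.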